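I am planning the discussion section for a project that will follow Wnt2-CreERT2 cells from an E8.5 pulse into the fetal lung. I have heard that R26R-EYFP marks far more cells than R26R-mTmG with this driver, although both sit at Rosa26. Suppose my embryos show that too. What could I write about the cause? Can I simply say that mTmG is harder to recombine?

I can be firm about the difference. EYFP typically marks over ten times more lung cells here, and the gap persists in embryos carrying both alleles, so unequal dosing between embryos cannot explain it away. However, counting fluorescent cells does not measure recombination directly. Whatever the cause, sparse label could hide a fate, so I will trace with EYFP and call empty compartments "not detected" pending a closer search and a littermate comparison of reporters. My sentence will read: "The mTmG allele probably recombines less readily, although expression or detection differences may contribute."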